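A fly biologist who sees brightly stained nerves would assume that the blank epidermis beside them lacks the protein. For Basigin, that is wrong. Antibody applied before fixation reveals epidermal protein that it misses afterwards. The reason is unknown, although masking is possible.

In fixed mouse brain, strong neuronal staining for GFP can likewise accompany faint staining of astrocytes that express it. Heating recovers their signal, probably by freeing antibody sites. In both tissues, success in one place says little about access in another.

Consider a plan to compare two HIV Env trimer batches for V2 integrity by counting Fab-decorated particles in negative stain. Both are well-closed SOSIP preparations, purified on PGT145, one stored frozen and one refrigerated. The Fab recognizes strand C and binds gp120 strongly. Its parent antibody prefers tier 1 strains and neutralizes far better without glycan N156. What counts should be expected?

The assay equates occupancy of one site with its presence, which fails wherever the state of the sample hides that site. Free gp120 corresponds to the well-stained neurons, and closed trimers to the falsely blank cells, although here the likely cover is neighbouring protomers and no fixative is needed. Expect few or no decorated trimers in either batch, with Fab on occasional protomers. Good material might be rejected, or the Fab accused of dismantling it.

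Heating or reordering the fixation would not address this. Enhanced neutralization without N156 suggests that the Fab requires occluded-open trimers, whose protomers have turned outward while remaining attached. Grade the batches with a closed-apex antibody instead. To test the explanation, which rests on few antibodies, prepare an otherwise identical N156Q trimer. Some N156 mutants show poor PGT145 binding and more non-native particles, so verify binding before purification and trimer integrity by EM before adding Fab. Then image it beside the parent, looking for intact complexes that appear only with the mutant.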